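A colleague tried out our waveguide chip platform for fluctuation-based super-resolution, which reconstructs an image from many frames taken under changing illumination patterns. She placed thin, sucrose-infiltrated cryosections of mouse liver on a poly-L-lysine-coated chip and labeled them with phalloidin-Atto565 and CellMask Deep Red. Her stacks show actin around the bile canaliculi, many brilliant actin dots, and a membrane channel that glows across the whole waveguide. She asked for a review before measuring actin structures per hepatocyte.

The measurement should wait for sections stained with phalloidin and no CellMask. On waveguide chips, the two together leave dense spots of actin label that phalloidin alone does not. The evanescent field is strongest at the surface and extends only about 150 nm, so these deposits shine brightly and can inflate her counts. Reconstruction cannot tell them from tissue, and switching to Atto647N will not help, since both conjugates are affected.

I recommend this repeat.

1. Collect neighboring sections on two chips, and never let the two stains share liquid. This is the essential change.
2. Wash three times for 10 minutes in PBS at 37 °C, because leftover sucrose-methylcellulose hides binding sites. Tune this first if labeling is uneven. Some preparations manage with 20 minutes at 0 °C.
3. Give one chip phalloidin at about 1:100 and the other CellMask at 1:2,000, in PBS for 15 minutes at room temperature. Wash twice for 5 minutes.
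4. Add Sytox Green at 1:500 to both for 10 minutes, so nuclei can guide matching. Wash twice more and mount.
5. Before acquiring membrane stacks, send light through the waveguide until the glow beside the tissue stops falling. That glow comes from membrane dye bound to the chip. The tissue signal generally holds for over five minutes afterward.

She should then check that the bare waveguide is free of dots and that actin traces the canaliculi. The paired sections will allow comparison of architecture, though not fine colocalization.

In her existing stacks, canalicular actin remains interpretable, while the scattered dots should be excluded and reported as probable co-staining artifacts. The evidence is limited and qualitative, so it is worth imaging phalloidin with and without CellMask at identical settings. Dots that remain without CellMask need another explanation.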